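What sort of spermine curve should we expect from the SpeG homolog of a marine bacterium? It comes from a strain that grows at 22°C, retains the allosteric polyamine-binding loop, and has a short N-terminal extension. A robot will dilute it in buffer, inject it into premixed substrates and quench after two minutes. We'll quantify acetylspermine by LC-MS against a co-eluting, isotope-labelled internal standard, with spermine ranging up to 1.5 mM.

Most people would ask about ion suppression at high spermine, but your internal standard corrects for that. The prediction turns instead on giving an enzyme only two minutes with a substrate that may also switch its state. Loops and subunits can reorganise far more slowly than catalysis proceeds. When they do, a concentration series mixes two things: how much enzyme has switched, and how fast that enzyme works.

Your robot will deliver protein with its allosteric site empty. Staphylococcal SpeG handled that way can give a sigmoidal curve, millimolar half-saturation and an efficiency some three orders of magnitude below that of primed enzyme, whose curve is hyperbolic and half-saturates near 60–70 µM. Polyamine-induced changes in the loop and oligomer are probably involved, though other assay conditions may contribute. I therefore suspect that you will see a low, S-shaped curve, which would be easy to misread as a marine adaptation. Evidence across homologs is too thin to promise it.

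To find out, program a second series in which the enzyme is never diluted without spermine. Use 4 mM for a 100 µg/mL stock and 0.4 mM for a 40× working stock. Transfer that twentyfold into double each final concentration, adding the 10 µM carryover to your final values. Keep temperature, detergent and final concentrations the same in both series, and aim for about 10% consumption. In the new series, lengthen the pre-incubation at each concentration until it no longer affects the rate, and have the robot start the reaction with an equal volume of 2 mM acetyl-CoA.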